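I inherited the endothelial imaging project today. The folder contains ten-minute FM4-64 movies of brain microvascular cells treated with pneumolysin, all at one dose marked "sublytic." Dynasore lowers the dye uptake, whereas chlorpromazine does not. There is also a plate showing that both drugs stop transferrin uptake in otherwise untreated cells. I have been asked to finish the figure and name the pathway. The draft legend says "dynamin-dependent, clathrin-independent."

The damage a pore former does depends on what else is in the dish. Our "sublytic" label describes toxin alone, and the transferrin plate describes drugs alone. I have nothing on whether cells given both stayed intact.

That matters most for chlorpromazine, which inserts into membranes and can make an otherwise tolerated pneumolysin dose harmful. If injured cells admit dye or take up more during repair, a real block could look like no effect. That explanation is unproven, and the little evidence for the interaction comes from glia, so I need to check our endothelium myself.

1. I'll make twofold toxin dilutions downward from the inherited dose, since borrowed hemolytic units won't tell me what these cells tolerate. For each drug and dose, I'll run vehicle, drug only, toxin only and the mixture side by side.

2. I'll count propidium iodide-positive nuclei over total nuclei in every condition within those ten minutes. The mixtures are my priority, including the one with dynasore.

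3. I'll use doses that still stimulate uptake, stay under about 5% positive and show no extra damage with drug. If chlorpromazine sensitizes the cells, I'll go lower and match cytotoxicity. If the response disappears first, I'll need another inhibitor.

4. I'll compute F(t)/F(0) for every trace, divide toxin only by vehicle and each mixture by its drug-only control, and compare areas within each day's run.

5. I'll reconfirm drug activity and add potassium depletion as an unrelated test, with its own damage counts.

If chlorpromazine works at gentler doses and potassium depletion agrees, I'll write "compatible with clathrin involvement." If both are active yet fail across doses in undamaged cells, the draft becomes credible for bulk membrane, though it won't tell me how the toxin enters. For now, the legend will say that chlorpromazine did not reduce uptake at the one dose tested.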